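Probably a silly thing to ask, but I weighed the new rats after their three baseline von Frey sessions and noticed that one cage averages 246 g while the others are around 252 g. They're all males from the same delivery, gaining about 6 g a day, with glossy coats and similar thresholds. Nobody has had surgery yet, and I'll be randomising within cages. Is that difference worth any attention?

No, that difference doesn't need any attention. Six grams is about 2.4% of body weight and just one day's growth for your rats. Healthy males from one delivery commonly differ by 10 to 20 g, so with only a few animals per cage, averages of 246 and 252 g are what you'd expect by chance. Even a recent meal or a full bladder can shift a reading by a few grams.

Steady growth, glossy coats and similar thresholds all say that they're doing well. Randomising within cages also spreads any small cage difference across your groups, so there's no reason to delay surgery or adjust the analysis for it.

I'd carry on with the usual routine:

1. Keep the cage groups as they are, since mixing males to even out the weights can cause fighting and unsettle good baselines.
2. Weigh each rat on the morning of surgery. Use that figure for drug doses and as the reference for postoperative weight loss, because at this growth rate today's weights will soon be out of date.
3. Weigh daily for the first few days afterwards, on the same balance at about the same time. A small dip for a day or two is common, and each rat's own trend tells you more than the cage average.

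Your rats sound ready to go ahead.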